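Dear Student,

A label proved selective in one place may pick out strangers in another. The genetic driver Atoh1-CreERT2 marks touch-sensing Merkel cells in mouse skin, yet in the mouth it can label mostly other cells, whose pressure responses are then credited to Merkel cells. More of the inducing drug is unlikely to sharpen it.

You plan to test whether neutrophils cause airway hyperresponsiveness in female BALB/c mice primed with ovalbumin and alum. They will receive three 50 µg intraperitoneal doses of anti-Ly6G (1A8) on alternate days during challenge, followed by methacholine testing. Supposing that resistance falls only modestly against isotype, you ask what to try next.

A higher dose is tempting, but it cannot make a shared target exclusive. Your antibody corresponds to the driver, and the allergic lung to the mouth. The unintended cells are eosinophils, so even a modest improvement might overstate what neutrophils do.

In these lungs many eosinophils can carry Ly6G, and your regimen can reduce them too, probably directly. Before escalating, count both populations without using Ly6G, and confirm their identities on cytospins. If eosinophils are down, try anti-CCR3 with its own isotype, verifying that it spares neutrophils and removes eosinophils at least as thoroughly as 1A8. If that leaves resistance unchanged, a neutrophil contribution is supported. If it also lowers resistance, test 1A8 in mice already lacking eosinophils.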